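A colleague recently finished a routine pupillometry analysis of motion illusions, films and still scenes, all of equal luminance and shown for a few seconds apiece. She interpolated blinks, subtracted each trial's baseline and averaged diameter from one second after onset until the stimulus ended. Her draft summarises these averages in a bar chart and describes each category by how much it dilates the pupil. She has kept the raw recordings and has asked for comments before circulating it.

The averaging window needs changing first. Skipping a second is meant to remove the light reflex, but luminance-matched categories can already behave differently at 350-500 ms. An illusion may shrink the pupil and then let it recover, in which case her bar would overstate dilation and conceal the constriction altogether.

She should recompute every mean from onset to offset, plot the uncut traces and report whether the two windows lead to different conclusions. She should then estimate b in diameter = a + b × time at about 400-650 ms and compare categories within participants. A value below zero signals constriction that a mean can mask. The evidence behind this interval is narrow, so a short pilot on her display should confirm it.

An early dip would not by itself demonstrate a response to perceived motion. That claim needs similar patterns that look motionless, ideally matched for contrast and spatial frequency, and a comparison of viewers who did and did not see the same image move, with comparable gaze stability. Meanwhile, she should call any difference stimulus-specific.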